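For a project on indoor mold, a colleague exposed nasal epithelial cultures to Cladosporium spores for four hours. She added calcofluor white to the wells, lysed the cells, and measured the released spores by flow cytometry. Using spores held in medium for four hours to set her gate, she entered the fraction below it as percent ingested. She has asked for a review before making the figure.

Counting dim spores as ingested is customary, but it assumes that host cells leave external spores' staining unchanged. Aspergillus conidia can lose stainability while still outside epithelial cells, which even time-matched cell-free controls conceal. Her mold might do the same, greatly overstating ingestion.

To find out, she should prelabel spores, repeat the exposure, fix, and mark host membranes with fluorescent wheat germ agglutinin. She should then acquire confocal z-stacks through whole cells and report fully enclosed spores as a percentage of all enclosed and attached spores.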